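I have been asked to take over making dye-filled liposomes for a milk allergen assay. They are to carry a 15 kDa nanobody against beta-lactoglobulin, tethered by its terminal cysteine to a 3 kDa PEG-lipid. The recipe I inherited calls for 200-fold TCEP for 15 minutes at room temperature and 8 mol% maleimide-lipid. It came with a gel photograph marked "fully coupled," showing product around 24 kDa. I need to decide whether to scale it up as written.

One anchor should give 18 kDa, yet (24 − 15) / 3 suggests three. TCEP has probably opened the buried disulfide too, and the dense maleimide caught all three thiols. "Fully coupled" hides that. I will reduce for 5 minutes, or 15 on ice, desalt immediately, and replace half the maleimide-lipid with methoxy-PEG-lipid. Before dialysis, I will run both recipes beside free nanobody, looking for a shift toward 18 kDa with little uncoupled protein. These settings come from one other nanobody, and a firm count would need mass spectrometry.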